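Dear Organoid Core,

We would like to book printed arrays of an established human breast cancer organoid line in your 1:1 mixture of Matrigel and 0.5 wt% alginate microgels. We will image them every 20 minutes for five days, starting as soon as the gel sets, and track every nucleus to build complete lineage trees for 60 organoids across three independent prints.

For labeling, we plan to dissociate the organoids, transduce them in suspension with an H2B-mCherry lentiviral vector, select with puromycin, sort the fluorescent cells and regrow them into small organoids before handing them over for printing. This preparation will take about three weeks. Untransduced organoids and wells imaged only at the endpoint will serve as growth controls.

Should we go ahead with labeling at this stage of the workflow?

A complete lineage tree needs every nucleus to be visible from the first frame, and your imaging begins as soon as the gel sets. Virus added after printing would have to cross the matrix, would mostly reach the outer cells, and would need a day or more to give useful fluorescence. Transducing dissociated cells gives much more even access and lets expression settle beforehand.

My first thought is whether a cell could be present but dark. Untransduced cells would leave gaps in the trees, but puromycin and sorting should remove nearly all of them. Unintegrated vector can give fluorescence that later fades, but I would expect that to dilute out during three weeks of growth. Some silencing remains possible, although extensive loss over five further days seems unlikely in a selected population. The label also stays on chromatin when the nuclear envelope breaks down, so cells remain visible through division.

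I also considered whether something else could pass for a nucleus or obscure one. Dying cells leave bright chromatin fragments, but at 20 minute intervals you should usually be able to tell these from daughters that separate, grow and divide again. Alginate microgels at 0.5 wt% are almost entirely water, so I expect little added scattering or red background, and starting with small organoids helps with imaging depth.

That leaves the possibility that the procedure changes the growth you want to measure. Dissociation and sorting could favor certain subclones, which would worry me more in a fresh patient sample than in an established line. Regrowth gives the cells time to recover, and your untransduced organoids should reveal any substantial growth penalty from the preparation. Roughly 360 rounds of imaging could cause light damage, but mCherry uses relatively gentle excitation, and the wells imaged only at the endpoint test for this.

I am confident that this is the right stage for labeling. Please go ahead as planned, and send us the regrown organoids for printing.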